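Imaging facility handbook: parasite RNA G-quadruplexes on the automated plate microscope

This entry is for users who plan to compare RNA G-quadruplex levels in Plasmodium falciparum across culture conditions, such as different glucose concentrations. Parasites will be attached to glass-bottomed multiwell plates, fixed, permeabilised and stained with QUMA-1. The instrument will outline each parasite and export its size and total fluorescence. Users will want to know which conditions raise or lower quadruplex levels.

The exported total cannot be assumed to measure RNA. Although QUMA-1 is RNA-selective in human cells, much of its signal in fixed P. falciparum looks nuclear and is DNase-sensitive. This rests on limited, qualitative evidence from saponin-released, air-dried, formaldehyde-fixed 3D7 parasites, so use these steps to check your own plate preparation.

1. Assign three parallel wells to every sample, for DNase, RNase and buffer alone. There is no correction factor that can replace them.
2. After permeabilising, incubate for 1 h at 37°C. Workable amounts on slides are 0.12 U/µl DNase, and 5 U RNase A with 20 U RNase T1. The buffer well shows what remains after the same handling without enzyme.
3. Wash three times in PBS, for 5 min each. Include 1 µM QUMA-1 and 2 µg/ml DAPI in the third wash, then rinse with RNase-free water. Staining last lets the dye report on what survived digestion.
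4. Turn off automatic exposure and image matched parasite stages at identical settings. Otherwise, differences in stage or acquisition could pass for enzyme effects.
5. Use DAPI to locate nuclei and confirm DNA loss in the DNase wells. Surviving QUMA-1 signal cannot be called DNase-resistant if the digestion failed.
6. Compare both digests with the buffer well. If DNase removes much of the signal, reject total intensity as an RNA measure. If neither enzyme removes it, suspect background or failed digestion.
7. Identify the signal that RNase removes and DNase spares. This is candidate RNA quadruplex signal, since digestion does not prove structure. A weak signal does not show that quadruplexes are absent.

Compare culture conditions using only the signal from step 7. For any plate lacking the three treatments, report dye fluorescence and draw no conclusion about RNA quadruplex abundance.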